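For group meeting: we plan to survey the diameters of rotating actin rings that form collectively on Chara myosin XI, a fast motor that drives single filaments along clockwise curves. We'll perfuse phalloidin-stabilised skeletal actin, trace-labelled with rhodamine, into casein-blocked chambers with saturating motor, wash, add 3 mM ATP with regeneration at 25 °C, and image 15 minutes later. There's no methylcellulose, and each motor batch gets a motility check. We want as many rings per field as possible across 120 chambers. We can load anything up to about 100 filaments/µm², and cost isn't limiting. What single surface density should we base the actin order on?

With cost no object, we're tempted to load the maximum, so we should ask what an empty field would mean. Dead motors or exhausted ATP would give no rings, but the motility checks and regeneration cover those. Fifteen minutes also seems adequate, since such a fast motor carries each filament around a ring-sized path many times. Trace labelling should keep bundles visible against their background.

Too little actin is a more serious possibility. Without methylcellulose, nothing presses filaments together, so they must align through repeated encounters. Assuming lengths of one to a few micrometres, they begin overlapping extensively at around one to a few filaments per square micrometre. Because gliding filaments often cross without aligning, we want to sit several times above that point.

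However, we could also see no rings because we loaded too much. A filament two micrometres long and eight nanometres wide covers about 0.016 square micrometres, so 100 of them per square micrometre amounts to more than a complete monolayer. A ring forms when filaments align while still following their own clockwise curvature, and it needs room to close and clear its centre. In a packed carpet, neighbours obstruct that turning, and incipient rings collide and merge. We would expect broad streams or an aligned sheet to become more likely, even with perfectly healthy motors. Ring number should therefore peak at an intermediate loading. At ten per square micrometre, coverage is about a sixth, which gives frequent encounters while leaving space for separate rings.

We'll base the order on 10 filaments/µm², counted on the surface after washing. We're fairly confident that this beats loading the maximum, but the optimum could lie severalfold away because it depends on filament length. Our one precaution is to use the first few chambers to compare 3, 10 and 30 before committing the rest of the 120, then hold the density fixed for the diameter survey.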